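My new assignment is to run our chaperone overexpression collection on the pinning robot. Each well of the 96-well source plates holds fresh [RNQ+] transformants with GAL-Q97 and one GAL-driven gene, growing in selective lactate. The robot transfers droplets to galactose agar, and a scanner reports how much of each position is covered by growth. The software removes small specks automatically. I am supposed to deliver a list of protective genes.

When Q97 and a suppressor start being made at the same moment, aggregation can win in most cells, leaving just a few to form colonies. A robot does nothing to change that timing. Even Hsp104 could produce only specks, which our software would erase.

I therefore need a second set of source plates, grown overnight in selective 2% galactose, with vector and Hsp104 wells on each. I will equalize densities and pin both sets onto selective galactose and glucose. My list will rest mainly on preinduced positions that fill evenly and outgrow identically treated vector across independent transformants. I cannot use their glucose growth as a pure loading measure, since some cells will have died overnight.

For the lactate set, I will disable the speck filter and count colonies. A consistent excess over vector is evidence of suppression, probably reflecting progressive loss of Rnq1 seeds.

This rests on limited, qualitative evidence, so I will first run a control plate and adjust induction time until Hsp104 grows evenly and vector remains inhibited. Hits will need retransformation and a Q97 expression check.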